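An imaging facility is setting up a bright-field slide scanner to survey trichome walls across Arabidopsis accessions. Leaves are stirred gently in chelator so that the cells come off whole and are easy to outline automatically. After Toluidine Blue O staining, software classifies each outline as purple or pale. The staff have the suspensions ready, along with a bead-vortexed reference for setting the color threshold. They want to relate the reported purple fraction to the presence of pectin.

The customary approach is to stain for a few minutes and treat pale cells as lacking pectin, but this assumes that dye has reached every wall.

Let P be the fraction of cells with enough acidic polysaccharide to register, and A(t) the share of those sufficiently penetrated by time t. In a simple model, the scanner reports

F(t) = P × A(t).

Thus F estimates P only when A approaches one. Vortexed trichomes mostly get there within five minutes, whereas stirred ones should be given about an hour. Wall damage probably speeds entry, although this is unproven. An early scan can therefore make identical P values look very different.

Since P is fixed, a rising F means that access is incomplete. Stain aliquots in 0.01% final dye in darkness for 5, 30, 60 and 120 minutes. Adopt a common time, ordinarily an hour or more, at which F has flattened for every accession. If F stays low, try Ruthenium Red. Red walls mean the toluidine conditions need adjusting, while weakness with both dyes warrants chemical analysis.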